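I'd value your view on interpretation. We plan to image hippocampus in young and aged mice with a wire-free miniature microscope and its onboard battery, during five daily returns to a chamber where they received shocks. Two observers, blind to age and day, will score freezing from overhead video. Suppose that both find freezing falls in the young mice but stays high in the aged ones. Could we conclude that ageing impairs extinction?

Most readers would ask first about scorers' expectations, but your blinding takes care of that. I am more concerned that the subjects must hold up the instrument while you judge them by how little they move. Equipment that tires its wearer can produce the very behaviour being counted, and it needn't do so equally in every group.

If aged mice find the microscope harder to carry, they may spend longer resting it against the chamber. That would keep their scores high after their fear had faded, and you would report a learning deficit that was really a difference in stamina. Agreement between your observers wouldn't protect you, since both would be looking at the same ambiguous posture.

With wireless recording headstages, even adult male mice can sit nose down or head tilted, with the device on the floor or wall, so that freezing can't be told from rest. Weight is the probable cause, though evidence is limited. For your microscope, and for any age difference, this is a suspicion to test before you can draw that conclusion.

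Take habituated, unshocked mice of both ages and film them from the side, with and without the complete microscope, for the whole session length. Compare locomotion, immobility and propping. If the microscope brings on propping, or raises immobility beyond daily variation, try a lighter or counterbalanced version and film again. Should doubtful bouts remain frequent, don't report freezing from the imaged mice. Test extinction in separate young and aged groups without microscopes, under the same protocol.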